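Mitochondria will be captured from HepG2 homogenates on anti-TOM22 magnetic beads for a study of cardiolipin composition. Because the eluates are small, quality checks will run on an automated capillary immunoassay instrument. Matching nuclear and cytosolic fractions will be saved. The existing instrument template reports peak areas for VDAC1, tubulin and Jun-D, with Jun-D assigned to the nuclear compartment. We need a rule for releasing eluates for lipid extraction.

A report generated from the existing template could label clean eluates as contaminated. HepG2 mitochondria carry their own Jun-D, as well as c-Jun, and the beads will recover it along with the organelle. Capillary detection cannot distinguish that pool from nuclear debris any better than a blot can. With no established mitochondrial baseline, no Jun-D peak threshold is defensible.

The template will therefore use histone H3 for nuclei, with a separation range that resolves small proteins. Eluates and their matching fractions will be run at equal protein concentration. A run will count only if the nuclear sample gives a large H3 peak, and a dilution series of that sample will confirm that slight carryover is detectable.

Release will require VDAC1 enrichment, minimal tubulin and H3 at or barely above the blank. Jun-D will play no part in the decision. A definite H3 peak will lead to repeat isolation with gentler disruption or a low-speed clearing spin before capture. Endoplasmic reticulum, which also contributes lipids, will need its own marker.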